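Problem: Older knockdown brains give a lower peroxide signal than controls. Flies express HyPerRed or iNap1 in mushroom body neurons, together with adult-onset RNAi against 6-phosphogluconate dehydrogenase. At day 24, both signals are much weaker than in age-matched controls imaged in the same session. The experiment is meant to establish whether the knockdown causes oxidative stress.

Likely cause: The sensors may have stopped working. Stress should dim iNap1 at 405 nm excitation while brightening HyPerRed, so losing both is suspicious. Chronic redox disruption can abolish fluorescence while equally old controls fade less. The effect is thinly documented and its mechanism is unproven, so darkness demonstrates neither low peroxide nor high stress.

Diagnosis: Compare the brains with sensorless tissue, then permeabilize and challenge them. HyPerRed should brighten in 600 µM peroxide and decline in 10 mM pyruvate. The iNap1 signal should drop in 100 µM cumene hydroperoxide and recover in 40 µM NADPH. Treat these larval doses as starting points.

Remedy: Repeat those checks in each genotype at several ages, from about five days after induction. Keep only ages at which every group can be seen and responds. Record how many brains per genotype were unmeasurable, and avoid ratios near background.

For day 24, measure lipid damage in fixed siblings by dividing 4-hydroxynonenal staining by N-cadherin staining within a consistent mushroom body region.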